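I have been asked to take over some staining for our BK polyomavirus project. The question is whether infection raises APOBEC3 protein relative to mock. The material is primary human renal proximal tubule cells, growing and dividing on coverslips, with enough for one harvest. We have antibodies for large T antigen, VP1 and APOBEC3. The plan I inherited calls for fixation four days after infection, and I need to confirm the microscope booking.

Is four days long enough? I would wait until about day 21 for quiescent, differentiated urothelium, where APOBEC3 lags behind viral proteins and turns up mainly beside infected cells undergoing extrusion. But these are proliferating kidney cells. Infection advances within days in such cultures, and there is no resting, layered urothelium whose late response I must await. The three-week schedule does not apply.

I will fix infected and mock coverslips on day 4 as planned, co-stain with a positive control alongside, and compare them normally. The booking stands.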